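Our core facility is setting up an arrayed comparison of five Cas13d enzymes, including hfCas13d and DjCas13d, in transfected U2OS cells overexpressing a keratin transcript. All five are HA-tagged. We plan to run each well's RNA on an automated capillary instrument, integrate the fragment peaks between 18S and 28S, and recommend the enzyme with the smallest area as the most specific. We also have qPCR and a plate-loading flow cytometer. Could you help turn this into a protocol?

Your score compares different orthologs on a single substrate, ribosomal RNA. Those fragments may reflect a preference of the CasRx family, so precise integration can still reverse the ranking. DjCas13d can yield a clean trace while dysregulating hundreds of genes, and the cleaner hfCas13d can yield peaks. Do not use fragment area even as a preliminary filter. Integrity numbers and depletion of Cas13 itself are also unreliable. Use the cytometer to measure a bystander instead.

1. Clone every enzyme into one backbone with a separate, untargeted mCherry cassette.
2. Give each the same keratin and non-targeting spacers, paired with its own direct repeat. Transfect four wells per combination and include untransfected wells for background.
3. At 48 hours, record mean mCherry in live single cells at fixed settings. Avoid gating on red cells, which would discard those that lost the most signal. Measure keratin knockdown by qPCR.
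4. Calculate retention = (targeting signal − background) / (the same enzyme's non-targeting signal − background). This is the number that decides the ranking.
5. Among enzymes with comparable knockdown, favor retention nearest one. Judge differences by the enzyme-by-guide interaction in a two-way ANOVA, treating wells as replicates.
6. Blot HA in non-targeting wells, since equal plasmid can give severalfold differences in protein. If a dirtier enzyme is less abundant, excess expression cannot explain its damage. Otherwise, reduce its plasmid, make up the mass with filler DNA, and repeat.
7. For ties or critical choices, run triplicate RNA-seq against each enzyme's own control. Count genes rising or falling at least 1.4-fold at adjusted p below 0.1. These include downstream responses as well as direct cleavage.

I would include that last step before a facility-wide recommendation, because the supporting evidence covers few enzymes and cell lines. Tell users that weakly expressed targets may not separate the enzymes and that the ranking is untested with viral delivery.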